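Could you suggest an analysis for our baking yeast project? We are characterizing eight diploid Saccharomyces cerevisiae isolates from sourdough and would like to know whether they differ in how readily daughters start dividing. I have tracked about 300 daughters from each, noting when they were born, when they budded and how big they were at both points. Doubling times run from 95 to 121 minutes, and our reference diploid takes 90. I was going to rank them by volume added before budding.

Rank them by G1 minutes at equal birth size. Slower daughters generally wait about as long and add less volume, so your ranking would make slow isolates look eager to divide and could hide delayed ones.

First, slow the reference to about 120 minutes with other carbon sources and confirm that its duration-versus-birth-size curves coincide. Check an isolate too, since sourdough strains may behave differently. Then make ten bins across the birth sizes each isolate shares with the reference, and average the isolate-minus-reference differences in median duration. Trust only differences exceeding those between reference replicates.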